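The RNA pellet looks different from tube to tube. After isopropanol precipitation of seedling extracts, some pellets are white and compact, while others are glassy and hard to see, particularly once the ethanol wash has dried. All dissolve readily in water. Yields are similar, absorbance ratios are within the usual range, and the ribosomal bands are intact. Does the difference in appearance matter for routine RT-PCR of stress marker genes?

No, that variation is normal, and with similar yields, good ratios and intact ribosomal bands you can go straight on to RT-PCR.

Clean RNA pellets often turn clear as the ethanol evaporates. Whiter ones usually hold a little more moisture, salt or carried-over plant material, or have simply packed differently. The ones to worry about are gummy, brown or reluctant to dissolve, and yours are none of those.

Treat with DNase as usual, put the same amount of RNA into each RT (500 ng to 1 µg is typical), and include a no-RT control.

To avoid losing the glassy pellets, spin with the tube hinges facing outwards so you know where to look. After the wash, spin briefly again, pipette off the last drop and air dry for only about five minutes, since overdried RNA is harder to dissolve.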